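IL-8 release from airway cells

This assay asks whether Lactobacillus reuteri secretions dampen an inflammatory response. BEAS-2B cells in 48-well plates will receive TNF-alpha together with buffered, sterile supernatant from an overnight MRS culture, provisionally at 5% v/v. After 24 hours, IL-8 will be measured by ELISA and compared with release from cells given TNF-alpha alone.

1. Titrate uninoculated, pH-matched MRS twofold from 40% to below 0.1%, with untreated wells and cell-free blanks. About 3% halves this line's 24-hour MTT signal, so injury could pass for IL-8 suppression. (I suspect weaker antioxidant defences make it more sensitive than cholangiocytes.)
2. Cap dosing where about 90% of the MTT signal remains, since controls cannot prevent injury.
3. Dilute supernatant and broth in parallel, twofold from 4% to 0.0625%, in case activity survives dilution.
4. Omit the 5% dose, and compare IL-8 with matched broth only at or below the cap.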